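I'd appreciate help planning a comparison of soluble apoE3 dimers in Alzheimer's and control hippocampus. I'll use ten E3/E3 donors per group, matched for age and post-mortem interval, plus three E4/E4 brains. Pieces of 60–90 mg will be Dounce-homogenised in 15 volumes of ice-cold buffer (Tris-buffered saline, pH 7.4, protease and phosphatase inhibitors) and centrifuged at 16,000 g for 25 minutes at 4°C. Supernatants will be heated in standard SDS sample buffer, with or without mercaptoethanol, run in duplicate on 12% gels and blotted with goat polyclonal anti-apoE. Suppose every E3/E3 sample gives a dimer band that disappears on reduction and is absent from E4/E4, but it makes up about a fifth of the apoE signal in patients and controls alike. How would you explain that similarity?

Non-reducing SDS electrophoresis works most simply for purified or secreted proteins whose cysteines are already paired. It assumes that disulphides neither form nor break during preparation. Brain homogenate is less secure in this respect, because apoE3 has one available cysteine, at residue 112, and the buffer contains no thiol blocker. Reduction and the E4/E4 controls establish a cysteine-dependent linkage, but not when it formed.

Could shared handling therefore produce the same fraction in both groups? It would have to create most of the dimer, or erase an existing difference. The extract is cold and dilute, with apoE probably below micromolar concentration and greatly outnumbered by glutathione and other protein thiols. Indiscriminate oxidation, especially after SDS separates neighbouring molecules, should favour mixed products over one discrete dimer. Some pairing on lipoprotein particles is possible, but apoE3 dimers also occur naturally in plasma and cerebrospinal fluid. Handling is thus more likely to shift the percentage than to account for the whole result. Homogenising a few matched pieces from each group with roughly 20 mM N-ethylmaleimide would check this.

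Extraction also limits the scope, since detergent-free buffer leaves most plaque-bound and membrane-associated apoE in the pellet. That does not undermine a comparison of soluble protein.

The likeliest explanation is that dimerisation is an ordinary property of apoE3, governed by its cysteine and its packing on lipoproteins, and is not substantially altered in the soluble pool in Alzheimer's hippocampus. One fifth is an approximate share of immunoreactivity, and the similarity leaves open differences in insoluble apoE.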